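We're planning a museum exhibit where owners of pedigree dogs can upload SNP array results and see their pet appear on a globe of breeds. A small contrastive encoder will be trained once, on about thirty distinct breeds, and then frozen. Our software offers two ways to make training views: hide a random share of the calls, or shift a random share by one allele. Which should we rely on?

The important difference is that one kind of noise declares itself and the other doesn't. Where noise is declared, a network knows that all the other inputs are exact, and it can probably pair up views by an individual signature. Undeclared noise makes every input doubtful, which probably pushes it toward evidence spread over many inputs and shared among related examples. That mechanism remains unconfirmed.

Hidden calls are the declared kind, and your exhibit depends entirely on dogs whose signatures the encoder has never met. The reference globe could look convincing while visitors' pets turn up among the wrong relatives. With well-separated breeds and a small encoder, hiding alone produces about four times the clade errors, though your own ratio may vary.

Rely on the second option, allele flipping. Check that it turns homozygotes into heterozygotes, and heterozygotes into either homozygote equally often, without marking the change. Redraw the rate for every view, uniformly from near zero to 0.99. There is no need to keep it close to real genotyping error rates, since a 99% ceiling does about as well as 50%. You can hide calls afterward too, at an independent rate, but keep that as an extra, because even very aggressive hiding can't stand in for the flips.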